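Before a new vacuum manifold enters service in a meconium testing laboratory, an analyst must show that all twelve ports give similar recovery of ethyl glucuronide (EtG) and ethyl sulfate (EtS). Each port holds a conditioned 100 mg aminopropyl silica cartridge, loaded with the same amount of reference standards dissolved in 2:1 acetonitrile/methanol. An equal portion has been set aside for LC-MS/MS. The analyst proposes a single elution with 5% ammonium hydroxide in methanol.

Recovery data of this kind arise from binding and release. Protonated amino groups on the sorbent hold the two anions, and ammonia frees them by removing that positive charge. The amount collected then reflects flow, elution and handling at each port.

Methanolic ammonia causes trouble when a cartridge also carries meconium, because interferences leave with the analytes. Such extracts need staged elution. Ammonia in acetonitrile releases EtS, 1% formic acid in methanol then clears interferences, and 3% releases EtG.

These cartridges received only standards in solvent. There is no matrix to separate, so the proposed single elution is appropriate and should give nearly complete recovery.

Elute every cartridge with the same volume of freshly prepared reagent. Evaporate the eluates and the reserved portion under nitrogen at 50 °C, and dissolve each in 100 µL of 0.1% aqueous formic acid. Calculate percentage recovery as 100 × eluate response/reserved portion response, and inspect any consistently low port for leaks or uneven flow. The result qualifies the manifold, although it says nothing about the cleanliness of specimen extracts.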